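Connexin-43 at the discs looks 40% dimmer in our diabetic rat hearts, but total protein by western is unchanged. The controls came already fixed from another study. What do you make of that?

My best bet is a fixation difference. The controls were processed separately, so diabetes and handling are confounded, and you can't yet call the 40% biological.

1. Fixative, fixation time and storage can easily shift Cx43 intensity that much. Delay before fixation matters too, because ischemia moves Cx43 out of discs within tens of minutes. Get the other study's protocol, and check strain, age and sex.
2. Cx43 may really have redistributed. Lateralization is well described in diabetic rat hearts and would fit an unchanged total.
3. The western may be missing a modest loss. Check its linear range and where its controls came from, since fixed tissue isn't comparable with frozen.

The quickest check is to costain both groups with N-cadherin on the same slide, using identical retrieval and imaging settings. Make a disc mask from N-cadherin and measure the fraction of Cx43 inside it in longitudinal cells, blinded and averaged per animal. If both markers are dim and that fraction is unchanged, suspect processing. More lateral Cx43 favors redistribution, though delayed fixation can mimic it.

To settle it, collect about five matched controls alongside diabetic animals and process them identically. Freeze part of each ventricle for a Triton-soluble versus insoluble western, which estimates the junctional pool. If new animals are impossible, report distribution with the caveat and drop the intensity claim.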